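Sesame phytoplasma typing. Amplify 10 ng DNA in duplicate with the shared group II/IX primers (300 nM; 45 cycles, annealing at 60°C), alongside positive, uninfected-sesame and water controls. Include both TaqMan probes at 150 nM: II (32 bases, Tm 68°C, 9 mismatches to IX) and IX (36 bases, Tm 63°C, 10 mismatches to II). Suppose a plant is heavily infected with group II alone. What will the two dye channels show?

Your shared primers will make abundant group II product, so the main question is whether the IX probe could bind it well enough to be cleaved. That probe melts at 63°C on its perfect target, only three degrees above your annealing temperature. Ten mismatches in 36 bases should lower this by roughly tens of degrees, leaving essentially no stable duplex at 60°C. Even if the mismatches cluster, the remaining matched stretch should be too weak. Heavy infection brings amplification forward but barely raises the final amount of product, which is limited by the reagents, so neither the load nor 45 cycles should overcome that discrimination.

A strong group II signal could also bleed optically into the other channel. With distinct dyes and normal instrument calibration this should be slight, and it would appear as a faint copy of the II curve, also visible in a group II-only positive control.

You should see an early, strong amplification curve in the group II channel, since that probe is matched and melts eight degrees above annealing. The group IX channel should stay at baseline with no Ct, as should both channels in the water and uninfected controls. The plant will type correctly as group II alone.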